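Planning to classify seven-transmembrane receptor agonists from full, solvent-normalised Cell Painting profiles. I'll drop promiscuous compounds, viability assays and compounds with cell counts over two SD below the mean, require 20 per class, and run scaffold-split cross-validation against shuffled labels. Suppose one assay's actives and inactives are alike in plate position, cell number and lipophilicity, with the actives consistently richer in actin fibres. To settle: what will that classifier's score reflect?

Cell Painting stains DNA, RNA and nucleoli, endoplasmic reticulum, mitochondria, Golgi, plasma membrane and actin. Solvent normalisation expresses each feature as a departure from vehicle-treated cells, and a classifier uses whichever departures consistently separate the labels. Phalloidin reports filamentous actin, so extra fibres will show up in the texture and intensity features of that channel, often with related changes in cell shape.

A good score could in principle come from a shortcut, most obviously cell loss, which alters many features at once. That would require the classes to differ in cell number, and here they do not. Strongly toxic compounds have also been removed, and matching plate position and lipophilicity leaves little room for layout effects or nonspecific accumulation of greasy compounds to separate the groups. Scaffold splitting limits the reward for recognising close analogues, while shuffled labels show how high a score can rise by chance at this sample size.

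A score clearly above the shuffled distribution will therefore reflect a real morphological difference associated with agonist activity, with the actin fibre phenotype as the expected main contributor. This makes biological sense, because receptors coupled to G12/13 or Gq can activate RhoA and promote stress fibres. How high the score goes will depend on the size of that difference relative to variation among compounds. Proceed as planned, and report it as morphology-based prediction of activity in this assay across held-out scaffolds.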